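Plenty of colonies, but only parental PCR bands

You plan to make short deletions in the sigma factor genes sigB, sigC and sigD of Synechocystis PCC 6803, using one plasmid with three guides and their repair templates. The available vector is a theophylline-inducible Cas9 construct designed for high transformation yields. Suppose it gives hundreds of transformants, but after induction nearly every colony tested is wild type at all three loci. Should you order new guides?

Transformant counts show that cells tolerate a plasmid before induction, and they do not show whether it can edit afterwards. Check the vector for a degradation tag on Cas9 before replacing guides. In this organism, tagged Cas9 copes with easy single edits but rarely alters any of three sites targeted together. It likely accumulates too little to edit every chromosome copy.

If the tag is there, rebuild without it. Express Cas9 from Ptrc with its full leader (the 5′ untranslated region and constant region) and riboswitch B. Use an RSF1010 plasmid, and keep guide expression weak.

Recover transformants with no inducer and transfer them while fresh to 0.25 mM theophylline. At 10–14 days, test green, unbleached colonies for loss of each wild-type allele. This is only a partial fix: expect few complete triple mutants, even if you induce twice.

Where survival is high, genotype colonies grown with and without theophylline, since editing can begin uninduced and leave most cells alive, as it does at nblA. Keep your guides until you have genotypes from the rebuilt vector.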